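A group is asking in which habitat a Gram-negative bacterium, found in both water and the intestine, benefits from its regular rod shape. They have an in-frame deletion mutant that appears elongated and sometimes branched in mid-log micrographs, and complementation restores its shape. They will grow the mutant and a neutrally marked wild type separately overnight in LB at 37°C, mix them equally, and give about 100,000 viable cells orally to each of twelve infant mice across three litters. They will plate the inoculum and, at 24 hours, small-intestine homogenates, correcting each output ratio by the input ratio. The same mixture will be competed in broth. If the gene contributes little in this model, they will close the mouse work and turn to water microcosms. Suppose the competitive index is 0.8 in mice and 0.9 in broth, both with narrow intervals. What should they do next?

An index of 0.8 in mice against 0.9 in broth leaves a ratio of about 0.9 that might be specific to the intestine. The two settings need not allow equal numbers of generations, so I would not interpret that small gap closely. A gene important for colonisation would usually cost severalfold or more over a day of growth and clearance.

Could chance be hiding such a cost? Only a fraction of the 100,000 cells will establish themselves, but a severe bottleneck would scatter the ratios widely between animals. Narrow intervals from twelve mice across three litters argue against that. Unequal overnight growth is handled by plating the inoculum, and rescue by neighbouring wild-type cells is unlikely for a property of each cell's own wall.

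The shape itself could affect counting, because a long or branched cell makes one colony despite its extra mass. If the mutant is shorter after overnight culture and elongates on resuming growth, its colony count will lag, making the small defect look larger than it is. A mutant that is shorter after overnight culture would, however, also enter the mouse looking much like the wild type. Its abnormal shape was seen only in mid-log cells, and rods commonly shorten as growth stops. The stomach and the first exposure to bile may be behind it before it resumes dividing. If those are the steps at which shape matters, the experiment could have compared two nearly normal strains there, and later growth in a sheltered site need not reveal the cost. Broth has no such barriers, so it offers no reassurance.

I cannot tell whether this happened or how large a hidden defect might be. The index of 0.8 establishes only that the gene matters little at 24 hours when the mice receive stationary-phase cells.

They should keep the mouse work open and repeat the competition with both strains in exponential phase, alongside an overnight arm. They should examine cell shape in the actual inocula and match viable doses by plating, since odd shapes distort optical density. If both arms give indices near one, they can then turn to the water microcosms.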